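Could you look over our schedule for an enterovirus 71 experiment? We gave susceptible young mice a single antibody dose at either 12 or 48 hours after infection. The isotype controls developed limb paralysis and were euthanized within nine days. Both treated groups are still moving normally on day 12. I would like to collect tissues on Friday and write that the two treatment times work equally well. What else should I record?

Cancel Friday's collection and record weight, gait and survival for about four months. Outlasting controls may only mean that your antibody bought time. Neurotropic viruses can flare two to three weeks after one dose, despite normal immunity and clean early imaging, and sometimes kill more than two months after infection.

Keep the groups separate and compare their final survival. I would bet on the 12-hour dose, although there is slight evidence that earlier isn't always better. Experience differs between labs, so use this follow-up to learn whether your model relapses at all.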